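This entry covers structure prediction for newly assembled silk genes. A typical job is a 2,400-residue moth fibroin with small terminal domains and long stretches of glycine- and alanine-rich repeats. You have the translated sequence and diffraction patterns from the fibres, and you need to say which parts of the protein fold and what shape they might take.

Most people first run default ColabFold and discard whatever comes out as coil. However, its MMseqs2 search can leave repeats almost unaligned, so the coil may reflect missing input.

1. Cut the protein into fragments below about 1,000 residues, with domains whole. Leave repeats unmasked, because masking discards their matches.
2. Search UniRef90, small BFD and MGnify with Jackhmmer, which can find hundreds of times more sequences. Merge the hits, starting with minimums of 50% query coverage and 20% identity.
3. Count non-gap sequences per residue for both searches, because totals hide empty regions. Confirm that the repeats gained depth, and lower the coverage cutoff if terminal domains lose homologues.
4. Predict five AlphaFold2 models with eight ensemble passes to resample the alignment, then relax them with Amber.
5. Compare models, independent runs and other repeat domains. A recurring topology is worth keeping as a hypothesis even near pLDDT 50.
6. Report both searches, and compare simulated with measured diffraction. Evidence for this procedure is thin, and AlphaFold2 can invent solenoids.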